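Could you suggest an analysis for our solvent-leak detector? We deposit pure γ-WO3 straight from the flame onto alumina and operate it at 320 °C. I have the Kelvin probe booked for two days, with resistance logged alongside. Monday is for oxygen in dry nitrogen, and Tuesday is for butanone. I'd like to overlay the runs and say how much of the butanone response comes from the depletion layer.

Design Tuesday's run to stand on its own, because Monday's may give you nothing to compare it with. Undoped γ-WO3 from a flame can trace a resistance–work function curve that turns back as oxygen increases. Adsorbed oxygen molecules may be changing the surface dipoles, though support for that is thin.

1. On Monday, step from 0 to 20% oxygen and back, graphing each signal against concentration.
2. Keep the overlay only if both signals climb with oxygen, recover on return and give a straight ln R versus φ plot. Failing that, show the run without a line. Any offset from such a line would depend on which points you picked.
3. On Tuesday, cover roughly 0.2–30 ppm butanone in dry air, keeping oxygen identical throughout.
4. Fit those points to ln(R/R_air) = Δφ/(mkT), using kT = 51 meV. They may line up well whatever happened on Monday.
5. Argue from that m. Around one is compatible with depletion control, though a proportional dipole shift could be hidden in it. If it is much lower, check the probe's noise and get spectroscopy before naming a mechanism.

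Without a validated reference, quote the depletion share only as a range over plausible slopes.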